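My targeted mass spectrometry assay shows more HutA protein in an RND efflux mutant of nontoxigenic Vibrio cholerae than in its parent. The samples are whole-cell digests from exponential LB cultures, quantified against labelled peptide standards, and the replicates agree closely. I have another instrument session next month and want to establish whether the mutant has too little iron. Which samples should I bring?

HutA abundance answers to two regulators: Fur represses its gene when iron is plentiful, and CpxR induces it during envelope stress. Efflux loss activates Cpx in LB, so even precise HutA measurements cannot establish iron status.

Bring the parent, the efflux mutant and a cpxR knockout of each, all harvested at the same density. Add peptides for IrgA, TonB1 and VibF to your assay, and compute each protein's mutant-to-parent ratio with and without CpxR. Include dipyridyl-treated cultures to verify that you can detect these proteins rising, since an undetected protein is not an unchanged one.

Iron-fed cultures will not settle the matter. Iron turns Cpx off, just as abolishing vibriobactin synthesis does, so HutA should drop whichever explanation holds.

If HutA alone is increased and the knockout removes the excess, assign it to Cpx and state that you found no evidence of iron limitation in LB. If several proteins stay increased in the knockout pair, Fur derepression is supported. Expect the former, although that expectation rests on gene expression in a single strain background.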